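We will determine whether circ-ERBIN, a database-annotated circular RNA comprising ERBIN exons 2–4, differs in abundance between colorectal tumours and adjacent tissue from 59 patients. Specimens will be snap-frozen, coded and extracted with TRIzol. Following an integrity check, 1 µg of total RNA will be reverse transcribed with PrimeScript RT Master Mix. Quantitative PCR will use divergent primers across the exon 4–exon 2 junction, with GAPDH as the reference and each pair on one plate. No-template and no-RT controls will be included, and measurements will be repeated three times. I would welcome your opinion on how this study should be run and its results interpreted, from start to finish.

Standard RT-qPCR was developed for linear messenger RNA. It assumes that the target can be primed, that the amplicon identifies it, and that the reference is stable. A circle lacks a poly(A) tail, but PrimeScript RT Master Mix includes random hexamers, so priming is adequate. Any repeated copying around the circle should largely cancel between paired samples.

Identity could fail if linear ERBIN produced signal through mispriming or template switching. However, divergent primers face apart on linear cDNA, mispriming usually gives a different product, and switching is infrequent and rarely recreates an exact splice junction. These artefacts would have to rival the annotated circle in abundance to distort the comparison, which is unlikely for a clean, readily detected product.

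Reference stability matters more. GAPDH can rise in colorectal tumours, and a twofold rise would mimic a halving of the circle. That could affect a modest difference, but would hardly explain a large one or create an apparent increase.

The study can proceed essentially as planned. Confirm primer efficiency, a single melt peak and the junction sequence, and check RNase R resistance in a few samples. Quantify the cohort from untreated RNA, checking GAPDH against additional references such as PUM1 and PPIA. Average the technical repeats, compare ΔCt across the 59 pairs, and report the fold change with its confidence interval. A consistent shift can then be read as a real difference in relative circ-ERBIN abundance between the tissues, without establishing its cellular source or function.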